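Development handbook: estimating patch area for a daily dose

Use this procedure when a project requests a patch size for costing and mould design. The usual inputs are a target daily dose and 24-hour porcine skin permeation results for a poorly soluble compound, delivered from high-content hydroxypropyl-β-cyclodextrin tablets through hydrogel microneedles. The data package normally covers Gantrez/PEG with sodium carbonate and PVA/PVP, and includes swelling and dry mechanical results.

1. Establish which formulations can be removed whole before scaling any of them. Gantrez/PEG may shed tips during a day under these tablets while still giving plausible permeation figures. Dry results do not predict this, so sizing from the best curve could commit the project to a patch that leaves fragments.
2. If removal records are missing, repeat the full wear period in skin with the project's own tablet. The evidence for the problem is only qualitative, and there is no established loss rate to borrow.
3. Include PVA/PVP, as it is the likelier to qualify. Mould an aqueous mixture of 15% w/w PVA (85–124 kDa), 10% w/w PVP (58 kDa) and 1.5% w/w citric acid. Once dry, cure it for three hours at 130 °C.
4. Give each gel a control tablet in which glucose takes the place of cyclodextrin. This supplies a similar sugar without inclusion complexes. Do not size from these controls, which may deliver no measurable drug.
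5. View each used array and its uncleaned site under magnification. Match pore contents to blunted needles, because retained polymer can pass for drug residue.
6. Enter tip loss for each replicate as 100 × needles missing tips / needles originally present. Exclude a gel that fails only under cyclodextrin as probably incompatible. Where glucose controls fail as well, resolve the curing, swelling or handling fault and retest.
7. For qualifying pairs, divide the amount permeated in 24 hours by the array area tested. Then calculate patch area = required daily absorbed dose / amount delivered per unit area. Give no credit for greater swelling, which does not ensure greater delivery.
8. Issue the area as a provisional laboratory estimate for that specific gel, tablet and wear time. Changing the cyclodextrin type or load, omitting carbonate or shortening wear requires a fresh test.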